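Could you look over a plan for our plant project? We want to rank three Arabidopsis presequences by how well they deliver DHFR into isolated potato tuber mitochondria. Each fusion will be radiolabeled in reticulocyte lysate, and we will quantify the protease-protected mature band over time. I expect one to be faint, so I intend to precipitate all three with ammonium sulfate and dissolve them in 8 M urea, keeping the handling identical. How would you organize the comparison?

I would rank all three straight from their lysates, including the faint one. Identical handling does not guarantee an identical effect. In yeast mitochondria, precipitation followed by urea lowers import of reticulocyte-made Oxa1 and Su9 DHFR fusions but raises that of the weak Atp5 fusion, wiping out Oxa1's real lead over Atp5. Whether your plant constructs respond that way is unknown, and their strength alone won't tell you.

1. Prewarm the mitochondria in your usual potato import buffer, and add untreated lysate last.
2. Stop all constructs at the same times and digest external protein with proteinase K.
3. Include an input lane and a control without membrane potential for each.
4. Express protected mature protein as a fraction of its own input, allowing for any label lost with the presequence.

If you later need more of the faint protein inside, split one translation and import equal inputs of treated and untreated precursor side by side, with the same controls. Denature for that purpose only if it gives more protected mature protein. Base the ranking on the untreated reactions.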